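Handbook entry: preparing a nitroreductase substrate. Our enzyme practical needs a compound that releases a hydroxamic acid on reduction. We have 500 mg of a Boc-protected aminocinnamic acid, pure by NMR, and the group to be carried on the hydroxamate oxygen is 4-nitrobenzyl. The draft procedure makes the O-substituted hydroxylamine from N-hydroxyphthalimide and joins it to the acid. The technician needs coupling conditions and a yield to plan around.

Follow the draft. The order of steps needs changing when the mask is 1-methyl-2-nitroimidazol-5-ylmethyl, whose hydroxylamine is unstable. That group is installed by alkylating a finished hydroxamic acid. Here the mask is 4-nitrobenzyl, and its hydroxylamine couples well.

1. Alkylate N-hydroxyphthalimide with 4-nitrobenzyl bromide, then remove the phthaloyl group with hydrazine. This fixes the benzyl group on oxygen before any of the valuable acid is committed.
2. Combine the acid with PyBOP and triethylamine in THF, and add the O-(4-nitrobenzyl)hydroxylamine. If you use its hydrochloride, include an extra equivalent of base to free the amine.
3. Follow the loss of acid by TLC, then work up and purify. Plan on roughly 60–90%, and try a small portion first because yields vary with the acid.
4. Remove the Boc group with trifluoroacetic acid if the practical calls for the free amine. Leaving this until last keeps that amine out of the coupling.
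5. Confirm identity by NMR and purity by HPLC, since any unmasked hydroxamic acid would be mistaken for enzyme product.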